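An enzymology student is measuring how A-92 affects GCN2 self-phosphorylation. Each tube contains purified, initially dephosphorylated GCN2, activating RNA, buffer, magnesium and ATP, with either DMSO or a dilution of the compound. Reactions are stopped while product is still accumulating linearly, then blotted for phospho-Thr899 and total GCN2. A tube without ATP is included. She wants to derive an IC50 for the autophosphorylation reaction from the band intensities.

Begin by asking which reaction the band must represent. In cells, Thr899 can be a poor guide to an A-92 working dose because it may persist after eIF2α phosphorylation is blocked. Here autophosphorylation is itself the quantity of interest, and the tubes contain neither eIF2α nor a cellular stress response. Thr899 is the right readout, and the standard calculation applies.

1. Within the detector's linear range, the phospho-band consists of background plus a signal proportional to phosphorylated enzyme. Subtract local background and divide by total GCN2 to correct for loading. Call this ratio Q.

2. The tube without ATP gives Q₀, the signal present without any reaction. Because product accumulates linearly, at inhibitor concentration c we have Q(c) = Q₀ + k × v(c) × t, where v is the rate, t is the incubation time and k is a detection constant.

3. All tubes share k and t, so these cancel on division by the vehicle response. Fractional activity is therefore A(c) = (Q(c) − Q₀) / (Q(DMSO) − Q₀).

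4. Plot A against log concentration and fit A(c) = b + (1 − b) / (1 + (c/IC50)^h), where b is the lower plateau and h is the slope coefficient. The fitted IC50 lies halfway between uninhibited activity and that plateau.

5. Make sure the dilutions cover both plateaus, repeat with independent reactions, and report the estimate with its uncertainty. State the ATP concentration, enzyme concentration and incubation time, since the value depends on assay conditions.

The student can report this as the autophosphorylation IC50 without adding a substrate blot. Choosing a dose for cultures would be a separate experiment. Evidence for the cellular mismatch is mixed across labs, so anyone taking that step should check phospho-eIF2α in their own cells, with and without stress.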